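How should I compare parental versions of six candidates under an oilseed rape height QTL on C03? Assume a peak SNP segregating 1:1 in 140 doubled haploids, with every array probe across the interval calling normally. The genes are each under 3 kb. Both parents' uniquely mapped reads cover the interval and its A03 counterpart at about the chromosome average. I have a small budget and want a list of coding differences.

**Best answer:** You are relying on a signal from a sequence with a close duplicate elsewhere, and a duplicate can sometimes answer for a target that is missing. In rape, a SNP can segregate perfectly inside a C segment that one parent lacks, probably because the probe reads the A copy. There would then be no second C allele to compare.

That requires an actual loss, which would make neighbouring specific probes fail together and drop one parent's depth to about zero. Your neighbours all call, and both subgenomes have ordinary depth in both parents, so the copies are there.

Go ahead with a normal allele comparison. Call variants from the reads you have, design C-specific primers around the exons of interest, and Sanger sequence both parents to confirm them. Then align and translate the sequences, listing frameshifts, premature stops and amino acid substitutions.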